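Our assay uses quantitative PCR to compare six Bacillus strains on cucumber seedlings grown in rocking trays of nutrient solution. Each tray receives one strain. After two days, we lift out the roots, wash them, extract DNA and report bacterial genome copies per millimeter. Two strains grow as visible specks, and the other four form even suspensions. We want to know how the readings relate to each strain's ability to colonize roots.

Let a root carry B genome copies per millimeter, of which a fraction r survives washing. With extraction recovery e, the reading is Q = e × r × B. For two strains with equal recovery,

Q₁/Q₂ = (r₁/r₂) × (B₁/B₂).

The readings therefore give the true ratio only when retention is equal. An aggregating strain can lose most of its thick biofilm, making r small even when B is large. Washing away every speck lowers r further, and PCR standards cannot account for cells lost before extraction.

Three steps follow. First, keep r high by using two slow dips for all roots. Second, image spare roots before and after dipping, which reveals unequal losses without supplying a numerical r. Third, since Q cannot separate r from B, test colonizing ability another way. Rock at least six colonized seedlings per strain, each with a sterile companion in fresh solution, for 48 hours, then dip and assay the companions.

Their readings combine donor load, dispersal, attachment, growth and their own rinsing losses. Weight them more when mean log rankings disagree and images show major detachment. The evidence is narrow and extending it to PCR is an inference, so check your images first.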